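An X-ray scan of a healing mouse skull is meant to reveal whether deleting a gene impairs repair. If the deletion reaches only the outer surface and cut edge, however, old bone and unaffected inner growth dominate the scan. A real local change can disappear into the overall amount.

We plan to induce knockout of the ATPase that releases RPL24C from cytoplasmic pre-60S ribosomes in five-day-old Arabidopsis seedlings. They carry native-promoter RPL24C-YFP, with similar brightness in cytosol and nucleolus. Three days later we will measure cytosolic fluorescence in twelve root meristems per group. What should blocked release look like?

One number again covers several populations, so it need not track the population of interest.

| Role | Skull | Root |
|---|---|---|
| Measured total | All bone | Cytosolic YFP |
| Part of interest | Targeted new bone | Particle-bound RPL24C |
| Also counted | Old and inner bone | Free RPL24C |
| Mistaken verdict | Gene unnecessary | Release normal |

The comparison warns that a rise could be obscured. The actual direction has to be learned: cytosolic RPL24C-YFP falls, for unknown reasons, although its yeast and human equivalents accumulate.

Sections can separate the bone sites, but the two protein pools occupy the same space. Switch to YFP-NOG1-1, which is normally nucleolar and is thought to depend on RPL24C removal for its own release. Expect its background-subtracted cytosolic intensity to rise at three days, using identical settings for controls. Confirm RPL24C retention by mass spectrometry of cytosolic 60S fractions from callus six days after induction.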